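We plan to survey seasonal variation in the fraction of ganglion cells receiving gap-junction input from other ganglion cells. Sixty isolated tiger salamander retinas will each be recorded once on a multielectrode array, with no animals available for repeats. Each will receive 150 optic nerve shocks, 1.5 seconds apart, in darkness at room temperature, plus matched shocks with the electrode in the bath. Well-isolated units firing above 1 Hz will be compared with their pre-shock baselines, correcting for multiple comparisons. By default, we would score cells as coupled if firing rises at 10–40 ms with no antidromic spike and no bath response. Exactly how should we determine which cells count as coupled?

Your rule needs to distinguish input from another ganglion cell from the other consequences of a shock. The bath control handles stray current, and 150 trials with corrected comparisons should detect sizeable firing increases. Neither identifies the pathway.

A nerve shock fires many ganglion cells together, and their junctions generally conduct both ways. A coupled cell is therefore likely to fire its own antidromic spike, which your rule treats as disqualifying, while its neighbors' input arrives during its refractory period. The better the stimulation, the fewer cells can qualify, so differences in nerve condition or electrode contact could masquerade as seasonality.

The window is also ambiguous. Direct electrical transmission drives a neighbor within a few milliseconds of the source spike. Slow axonal conduction could place that at 10–40 ms after the shock, but so could a route through amacrine cells. Moving the window earlier would simply overlap the antidromic volley.

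Timing relative to other cells' spikes avoids both problems, and your units already fire spontaneously. Reciprocal electrical coupling typically gives sharp cross-correlogram peaks on either side of zero, whereas shared input usually gives a broader central hump. Your shock series lasts under four minutes, so it offers few spontaneous spikes, and you cannot go back for more.

The default rule thus risks measuring nerve recruitment more than coupling. Add about 30 minutes of unstimulated dark recording to every retina, and count a cell as coupled if it shows significant paired peaks within roughly 1–3 ms of zero with at least one neighbor, tested against jittered spike trains and corrected across pairs, regardless of its antidromic response. Exclude pairs whose waveforms suggest sorting errors, and confirm at the end of the first few recordings that the peaks survive chemical synaptic blockade. Report the result as the fraction of active, sampled cells with detectable coupling.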